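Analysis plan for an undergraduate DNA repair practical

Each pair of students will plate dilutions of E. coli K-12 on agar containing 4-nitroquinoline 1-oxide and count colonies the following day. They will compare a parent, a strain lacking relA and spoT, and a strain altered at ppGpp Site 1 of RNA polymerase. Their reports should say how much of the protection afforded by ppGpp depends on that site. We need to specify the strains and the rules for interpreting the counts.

The Site 1 strain will carry β′ K615A, I619A, D622A and Q623A (KIDQ), with a normal ω subunit. Its elongating polymerase has no appreciable binding or response to ppGpp, and the cells are nearly as vulnerable to this agent as cells without ppGpp. The traditional allele, β′ R362A R417A K615A with ω residues 2–5 deleted, is substantially less sensitive. A class given only that strain would count correctly and still underrate the site.

We will add a fourth strain, KIDQ in the relA spoT deletion background. Before term, demonstrators will choose doses at which all four leave countable survivors.

Students will calculate the surviving fraction as colony-forming units per milliliter on treated agar divided by that on untreated agar, and plot its logarithm against dose. They will attribute most of the protection to Site 1 if KIDQ lies near the ppGpp-null curve and the combined mutant is no more sensitive than the null.

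Any report that calls a site unimportant from a mild phenotype must cite evidence that the mutant has lost binding. Where that is lacking, we will award the interpretation mark for proposing a binding or ppGpp-induced pausing assay with a wild-type control.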